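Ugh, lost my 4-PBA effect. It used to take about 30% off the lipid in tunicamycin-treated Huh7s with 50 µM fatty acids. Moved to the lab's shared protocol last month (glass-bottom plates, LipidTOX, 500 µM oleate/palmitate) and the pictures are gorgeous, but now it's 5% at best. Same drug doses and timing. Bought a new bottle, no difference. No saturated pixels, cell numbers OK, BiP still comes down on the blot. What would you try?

I'd go back to 50 µM fatty acids first. At that load, much of the fat probably came from ER stress, which 4-PBA can relieve. At 500 µM, direct esterification likely swamps that component. BiP still falling suggests the drug is working, and the same absolute reduction could easily shrink from 30% to 5% of a much larger pool.

Keep the new plates and stain, and run 0, 50, 150 and 500 µM, each with and without tunicamycin and 4-PBA. Hold BSA constant and compare the absolute lipid removed per cell with what tunicamycin adds over fatty acids alone. If the rescue returns at 50, you have your answer. A heavy load can hide chaperone rescue even when the stressor still adds lipid. Check whether the shared protocol also changed the serum or oleate:palmitate ratio, since extra palmitate brings its own stress.

If the effect is still missing at 50 µM, look at the analysis. Crowded droplets merge, so count and area can miss changes even without saturated pixels. Integrated intensity per cell is worth trying on your existing images today. After that, run the old and new protocols side by side with an enzymatic triglyceride assay to separate a readout problem from cells behaving differently on glass.

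If the low load restores it, keep that for your ER stress experiments and reset the exposure for the dimmer signal.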